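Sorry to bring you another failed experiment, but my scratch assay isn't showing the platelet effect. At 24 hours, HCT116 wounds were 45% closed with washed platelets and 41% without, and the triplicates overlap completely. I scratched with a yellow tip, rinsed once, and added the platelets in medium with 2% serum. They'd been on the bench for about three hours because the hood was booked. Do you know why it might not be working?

My best bet is that the assay is missing the effect. HCT116 cells close wounds largely by proliferating and advancing as a sheet, and they carry TGFBR2 mutations that cripple the main pathway for platelet-induced EMT. Even good platelets may therefore do little.

Timing comes next, since a change in motility often takes a day or two to develop. Pretreat with about 1 × 10⁸ platelets per mL for 24 to 48 hours, then scratch, rinse twice and image marked positions at 0, 12 and 24 hours. Use 0.5% serum, or 5 to 10 µg/mL mitomycin C for two hours beforehand, to limit proliferation. Culture inserts give more uniform gaps than a tip.

The three-hour wait is a less likely culprit, although washed platelets do lose responsiveness. Aim to use them within an hour or two, and if the hood is busy, hold them as platelet-rich plasma and wash at the last minute. Check for swirling and a P-selectin response to TRAP-6.

The quickest way to sort this out is to run HCT116 beside A549, each with buffer, fresh platelets and 5 ng/mL TGF-β1. If platelets move only A549, change lines. If A549 responds only to TGF-β, look at platelet quality and dose. If you must keep HCT116, try Matrigel transwell invasion after pretreatment, which may reveal TGF-β-independent effects.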